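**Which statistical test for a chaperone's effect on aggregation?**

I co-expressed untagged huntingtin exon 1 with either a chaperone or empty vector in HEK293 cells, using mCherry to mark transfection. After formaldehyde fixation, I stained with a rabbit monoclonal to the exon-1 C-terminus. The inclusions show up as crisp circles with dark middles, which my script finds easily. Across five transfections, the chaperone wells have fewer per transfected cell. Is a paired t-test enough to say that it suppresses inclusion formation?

**Best answer:** Pairing by transfection is sensible, but first establish what the script is counting. It finds inclusions that display one epitope at their edge. C-terminal antibodies tend to draw circles around inclusions that other clones can fill, and any single clone may miss some. If your chaperone changes how that epitope is displayed, the count could fall with no loss of inclusions. No statistical test would reveal that.

1. Stain both conditions again, combining your rabbit antibody with a mouse antibody to the pure proline repeats. This is the step that matters most. Keep both, because proline-repeat antibodies show diffuse protein poorly and also overlook some inclusions.

2. Leave out epitope retrieval, as it may alter the contrast between the two. Set the background with untransfected wells.

3. Try several proline-repeat clones on your construct. Clones sharing an epitope can behave differently as glutamine length changes, so one failure tells you little.

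4. Draw line profiles across inclusion centers in both colors. If the mouse antibody fills the circles, a general barrier to IgG is unlikely, and edge and middle differ in available epitopes. If every clone gives circles, you cannot yet distinguish limited entry from hidden or lost epitopes.

5. Change the script to accept solid objects too. Count each inclusion found in either color once, and record it as ringed, filled or unlabeled for each antibody.

6. Divide that combined count by the number of transfected cells, and run your paired test with one value per condition per transfection.

A decrease that survives supports fewer detectable inclusions. One that disappears suggests the chaperone changed their staining. Don't substitute total brightness for the count, since proline-repeat antibodies favor aggregates, probably by binding with both arms.

The size of the single-clone undercount has not been established, so there is no correction factor for your old data. Comparing your rabbit-only and combined counts will show how much the second antibody adds.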